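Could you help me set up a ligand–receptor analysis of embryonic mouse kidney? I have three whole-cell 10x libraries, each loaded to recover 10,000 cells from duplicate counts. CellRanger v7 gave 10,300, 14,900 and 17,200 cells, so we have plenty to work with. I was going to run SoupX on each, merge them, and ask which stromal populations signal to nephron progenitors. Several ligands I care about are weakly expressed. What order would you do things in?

Two of your libraries report roughly 50% and 70% more cells than you loaded for. With reliable bench counts, that excess is probably empty droplets or damaged cells. SoupX would read them as cells made almost entirely of background, which can inflate its estimate severalfold. The resulting subtraction could wipe out your weak ligands, so I would proceed as follows.

1. Draw a histogram of log UMIs per called barcode for each library, looking for a separate low peak. If the 10,300 library has none, leave its calls alone.
2. Where excess calls and a low peak coincide, rerun `cellranger count` with `--force-cells=12000`. This is the change likely to help most. Setting `--expect-cells` merely guides the caller and will not enforce a limit.
3. Draw the histograms again. The low peak should be reduced yet recognisable, which tells you the cutoff lies beyond your good cells. If it is missing, try 14,000.
4. Choose a UMI threshold at the dip between peaks, separately for each library, since the dip moves with sequencing depth.
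5. Do a provisional clustering and locate the barcodes under that threshold. Suspect ones usually group together, often between related cell types on the UMAP. As a further precaution, remove them, but keep any population with its own markers.
6. Recluster what remains. Give SoupX those counts and labels together with that library's entire raw matrix, and run `autoEstCont`.
7. Check the answer before `adjustCounts`. Up to about 10% is common for whole cells, and a much larger figure means revisiting the calls. The 20% allowance comes from narrow experience in another tissue, so see whether moving the cap by 1,000 either way changes the estimate.

Once the estimates are stable, correct, merge and score your interactions. Confirm that the leading ligand–receptor pairs appear in each library individually.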